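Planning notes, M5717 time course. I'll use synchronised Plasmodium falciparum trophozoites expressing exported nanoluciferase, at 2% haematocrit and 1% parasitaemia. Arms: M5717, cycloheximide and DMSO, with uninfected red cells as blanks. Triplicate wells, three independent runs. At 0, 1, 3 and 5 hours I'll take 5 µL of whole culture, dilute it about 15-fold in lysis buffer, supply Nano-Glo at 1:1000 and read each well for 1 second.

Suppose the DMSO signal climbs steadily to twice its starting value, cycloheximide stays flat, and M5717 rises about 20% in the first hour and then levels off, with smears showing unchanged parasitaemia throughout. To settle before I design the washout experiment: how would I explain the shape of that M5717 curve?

The obvious reading is that M5717 stops translation after a short lag. Whole-culture signal reports accumulated nanoluciferase, so its slope reflects net production. DMSO parasites keep making reporter, while cycloheximide stops synthesis almost immediately, and its flat line shows that existing enzyme is fairly stable over 5 hours. Unchanged parasitaemia argues against loss of parasites, although smears cannot establish viability.

That reading would fail if light stopped tracking enzyme, for instance if the dilute substrate or the detector imposed a ceiling. But a ceiling at 1.2 times the starting signal cannot exist when DMSO samples, read in the same way, climb steadily to twice that signal. All arms have the same substrate concentration and haemoglobin load, and the whole comparison spans only a twofold range. Mild nonlinearity could shift the percentages slightly, but it could not flatten one curve while another rises past it.

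So the plateau is real. The first-hour rise is about what DMSO would give, since a steady doubling over 5 hours adds roughly 20% per hour. Synthesis therefore continues for much of that hour, plausibly while the drug accumulates and engages elongation factor 2, and then net production stops. For the washout, I'll treat for about 3 hours to be safely on the plateau and score recovery as a renewed rise. The curve shows delayed but essentially complete translation arrest, with previously made reporter persisting.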